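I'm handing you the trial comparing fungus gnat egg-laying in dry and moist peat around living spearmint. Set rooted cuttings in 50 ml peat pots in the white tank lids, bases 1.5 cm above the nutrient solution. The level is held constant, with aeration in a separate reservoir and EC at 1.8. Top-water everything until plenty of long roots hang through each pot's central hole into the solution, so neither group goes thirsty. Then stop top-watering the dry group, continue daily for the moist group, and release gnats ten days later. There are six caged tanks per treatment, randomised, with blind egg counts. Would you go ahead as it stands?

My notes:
The comparison depends on the peat actually differing when the gnats arrive, so I need to know what happens after top-watering stops. A 50 ml pot holds only a few tens of millilitres, which evaporation and a growing mint should remove well within ten days, provided nothing replaces it.

Spray from bursting bubbles would wet the bases, but aeration is in a separate reservoir, and the fixed level rules out flooding. Humid air under the lid will slow drying, though white lids limit solar heating, and I doubt condensation could keep an exposed surface moist. Drought could change the mint's attractiveness, but with plenty of submerged roots at EC 1.8, both groups should stay watered and fed.

Those roots bother me, though. A bundle squeezed through one hole has narrow, wettable channels between its strands, much like a wick. It only has to lift solution 1.5 cm to reach peat that is already damp and able to draw it the remaining few centimetres. The constant level means the supply never retreats. Roots may also release some water into drying peat overnight. Even several millilitres a day would matter in pots this small, so my dry group could end up watered from below. Six randomised tanks each and blind counts would then give me a careful comparison of moist with fairly moist, and I could mistake similar egg numbers for indifference.

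I can't be certain that supply will keep up with evaporation, since that depends on bundle thickness and room humidity. I put the chance of a badly weakened contrast at roughly even, which is too high to go ahead as it stands.

I'll hold the gnats and first run the ten-day dry-down on a few fully rooted spare pots in a caged tank, then compare their surface peat with watered pots by weighing and oven-drying. Release waits until that shows a clear difference, with the air gap widened if they stay damp.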